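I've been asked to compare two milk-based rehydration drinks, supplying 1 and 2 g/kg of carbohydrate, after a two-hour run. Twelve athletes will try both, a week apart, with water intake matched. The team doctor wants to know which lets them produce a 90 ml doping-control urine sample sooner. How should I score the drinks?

Timed urine collection is the obvious choice, though I hesitate when one outflow stands for a whole balance. Whatever leaves by other routes gets counted as kept. Concentrated milk drinks can be malabsorbed after hard exercise, even without known lactose intolerance, and the resulting stool water can cancel an apparent gain in retention.

That error, however, requires me to turn urine into a claim about water retained. The doctor's question is about urine itself. If the stronger drink holds water in the bowel and delays the sample, that is a real delay, and my clock will record it correctly.

So I'll have everyone void before drinking, collect urine every 20 minutes, note when the running total reaches 90 ml, and compare times within each athlete.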